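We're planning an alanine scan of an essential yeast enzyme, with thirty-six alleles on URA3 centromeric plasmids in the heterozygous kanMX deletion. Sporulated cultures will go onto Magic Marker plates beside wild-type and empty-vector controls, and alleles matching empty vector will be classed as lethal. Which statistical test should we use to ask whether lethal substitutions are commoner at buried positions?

Look first at how the categories are made, since "dead" here means "indistinguishable from a blank in bulk". A definition like that tends to absorb the barely alive, and no test can repair errors that all run one way.

If buried substitutions often leave a sluggish enzyme, you could mistake an excess of sick alleles for an excess of lethal ones. In gene replacement work, these plates can fail to reveal roughly a third of rescues, even wild-type ones, probably partly owing to background colonies. That rests on little evidence, with mixed results elsewhere, so verify it for your alleles.

Dissect every apparently lethal or uncertain allele with both controls. Use nonselective plates, wait about a week, and extend an initial twenty tetrads until about fifteen spores without the deletion carry the plasmid. An allele is viable if it repeatedly gives spores, however small, that resist G418, need no uracil and fail on 5-FOA. Leave it unresolved if either control misbehaves. Then apply Fisher's exact test, counting as lethal only the alleles that gave no rescue in tetrads.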